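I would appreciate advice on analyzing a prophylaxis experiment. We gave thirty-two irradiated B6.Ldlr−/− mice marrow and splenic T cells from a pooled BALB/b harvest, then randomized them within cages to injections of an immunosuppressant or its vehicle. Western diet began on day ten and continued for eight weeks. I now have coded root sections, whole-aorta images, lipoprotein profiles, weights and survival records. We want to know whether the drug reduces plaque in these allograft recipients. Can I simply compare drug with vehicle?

Yes, you can. The design that causes trouble in this field compares BALB/b grafts with B6 grafts and attributes the difference to alloreactivity. Those grafts also produce macrophages with different inherited susceptibility, apparently enough to make a damaging response look protective. All your mice received the same harvest, so donor background cannot explain a difference between your arms.

1. Account for every randomized animal. List deaths and exclusions by arm, and plot the weights. Unequal losses would make the survivors less comparable, and wasting can alter both food intake and lipids.

2. Name the primary endpoint before decoding. Use whichever site your protocol specified, and report the other as secondary, since root and whole aorta need not respond alike.

3. Finish the measurements blind. Average root sections taken at the same levels in each mouse, and express whole-aorta plaque as a percentage of surface area.

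4. Calculate the mean with drug minus the mean with vehicle. Because you randomized within cages, fit a linear model with treatment and cage, and report the treatment estimate with its 95% confidence interval. Plot individual mice, and use a log scale if the residuals are strongly skewed.

5. Analyze total and VLDL cholesterol in the same way. Alloreactivity can raise both, and some immunosuppressants alter lipids themselves, so a change in plaque need not reflect direct action on the artery.

6. State the conclusion at the level you tested. An interval lying wholly below zero supports the claim that the drug reduces early plaque in these recipients. Whether it does so specifically by suppressing alloreactivity is a separate question.

You need no additional transplant groups for the question you asked. Reports on alloreactivity and plaque differ from lab to lab, so check any benefit with a fresh donor harvest before generalizing.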